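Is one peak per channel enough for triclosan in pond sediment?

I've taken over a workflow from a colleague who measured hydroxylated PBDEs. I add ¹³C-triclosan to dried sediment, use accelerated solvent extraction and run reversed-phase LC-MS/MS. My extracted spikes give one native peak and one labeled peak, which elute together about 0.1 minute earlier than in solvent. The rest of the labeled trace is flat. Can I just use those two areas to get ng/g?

Yes, those are the right areas. The case that needs more is 6'-OH-BDE 100, which your colleague may have measured. That compound and its label partly change into an earlier-eluting OH-pentaBDE, particularly during accelerated solvent extraction, so parent and product have to be added together in each channel. The sign of this is an additional peak in both the native and labeled traces of an extracted spike.

You have a different compound, and your extracted spikes show no additional peak. A small shift shared by analyte and label is consistent with a normal matrix effect on retention.

Find the label in each run, integrate the native peak at the same position, and check its confirmation transition. Divide native area by labeled area to get R. With calibration slope a and intercept b, the concentration is [(R − b)/a] × ng of label added/g of dry sediment. Keep any unmatched native peaks out of the calculation, and check blanks and spike recoveries as you normally would.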